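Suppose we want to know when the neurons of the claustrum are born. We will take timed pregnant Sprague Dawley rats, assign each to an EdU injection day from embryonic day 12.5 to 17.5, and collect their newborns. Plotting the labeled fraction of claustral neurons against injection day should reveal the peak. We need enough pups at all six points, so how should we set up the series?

Your curve depends on having those pups, and that makes dose the first decision. Many of you would borrow 50 mg/kg from BrdU work and order dams using the colony's average litter. But above 25 mg/kg of EdU, litters are smaller at birth, most likely because the compound is toxic. You would be budgeting for animals you won't get.

Give each dam 25 mg/kg, once. In this strain, across these days, that has little effect on litter size, and each day's injection still picks out its own population of neurons.

Begin with two or three of your dams. Count their live pups against untreated records, and stain one pup per litter. Now, what if the claustrum is blank? Its neurons may simply be born on another day, so look at a region you know was being generated when you injected. If that is dim too, improve your detection before you touch the dose, starting with a newly mixed click reaction. Once you have normal litters and countable nuclei, complete all six time points at 25 mg/kg.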